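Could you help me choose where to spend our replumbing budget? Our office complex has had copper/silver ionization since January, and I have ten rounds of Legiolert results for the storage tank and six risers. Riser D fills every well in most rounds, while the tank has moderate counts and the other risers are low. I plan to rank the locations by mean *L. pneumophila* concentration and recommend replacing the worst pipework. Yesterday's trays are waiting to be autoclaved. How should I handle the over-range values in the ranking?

Hold yesterday's trays, because your ranking depends above all on what grew in them. Other bacteria can make Legiolert wells positive, and a resident population in riser D could put it first every round while the real reservoir lies elsewhere. Diluting would give you an in-range number without identifying the organism.

1. Label all results from discarded trays as presumptive, and leave them out of the ranking.

2. Working at BSL-2, draw from randomly selected large and small positive wells in every surviving tray, and run PCR specific for *L. pneumophila*. A confirmed tank sample cannot vouch for a riser.

3. Set the number of wells by the assurance you need. If n of n confirm, the one-sided 95% lower limit for the true fraction is 0.05^(1/n). I would use ten, giving 74%, and test them all where there are fewer.

4. Where every tested well confirms, record the MPN and the number tested. Elsewhere, test the rest and obtain a new MPN from the confirmed large and small wells, or enter "unquantifiable." Never multiply by the pass rate, since MPN is nonlinear and a full tray supplies only a minimum.

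5. Streak PCR-negative wells on buffered charcoal yeast extract (BCYE) agar and retest the colonies. Send recurring interferents for 16S rRNA gene sequencing.

6. Resample all seven locations over several rounds, confirming each tray. Take about a liter each time and concentrate the surplus for BCYE plates and qPCR.

7. Compare the methods location by location. Full trays with negative plates and occasional qPCR detections point toward interference. A qPCR signal without growth may come from dead or nonculturable cells.

Then rank the confirmed concentrations. If D confirms and remains over range, it deserves priority, and confirmed trays of diluted water can quantify it. If it fails, that alone shows neither that D is clear nor that ionization works. Keep your existing precautions in place meanwhile.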